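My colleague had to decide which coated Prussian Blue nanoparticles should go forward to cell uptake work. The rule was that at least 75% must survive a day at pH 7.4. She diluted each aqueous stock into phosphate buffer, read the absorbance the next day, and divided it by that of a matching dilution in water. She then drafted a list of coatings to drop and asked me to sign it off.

Dividing by a water dilution is the customary choice, but it charges each coating for a loss that never happened. At pH 7.4 the band reversibly shifts to shorter wavelengths and weakens by roughly a fifth within seconds. With a step that size, particles that are 90% intact would score 0.8 × 90% = 72% and be wrongly rejected.

I would hold the list and repeat the measurement. For each replicate of each coating, she should mix stock into buffer already at the assay temperature and read within a minute against a buffer blank. Real breakdown is slow enough for this to stand as 100%, although a quick decline over the next few minutes would call for extrapolation back to mixing. The next day, she should confirm the pH, read at the same wavelength, and apply the cutoff to 100 × A(buffer, 24 h) / A(buffer, 0).

Dividing her old scores by 0.8 would not rescue them. That factor reflects a single formulation, and if the step varies between coatings, even her ranking could change.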